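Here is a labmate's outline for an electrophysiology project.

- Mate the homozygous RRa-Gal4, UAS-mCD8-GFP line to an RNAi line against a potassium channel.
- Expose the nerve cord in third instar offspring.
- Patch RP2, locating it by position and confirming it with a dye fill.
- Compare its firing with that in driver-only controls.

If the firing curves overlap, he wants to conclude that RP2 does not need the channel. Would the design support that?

A quick reading of overlapping curves would call the channel dispensable when it may never have been depleted. These offspring have a single driver-GFP chromosome, which at third instar labels essentially only aCC. RP2 is added with two copies. A dye fill identifies the cell but says nothing about whether the RNAi worked in it. Nor would absent GFP prove RP2 untouched, as weak or earlier expression remains possible.

I would make three changes.

1. Since results differ between labs, raise one-copy and two-copy larvae together, stain for GFP and HRP, and count RP2-positive hemisegments at the same settings. Use two copies for visual identification if that is where RP2 appears.
2. Measure loss of channel protein or transcript in RP2 itself, in the genotype to be recorded.
3. If the channel is not depleted, try the RNAi with two driver copies first, with controls of equal dosage. Measure depletion again, because a brighter cell need not have a stronger knockdown.

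Keep the present cross for any aCC recordings, and start the RP2 series once knockdown there is confirmed.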